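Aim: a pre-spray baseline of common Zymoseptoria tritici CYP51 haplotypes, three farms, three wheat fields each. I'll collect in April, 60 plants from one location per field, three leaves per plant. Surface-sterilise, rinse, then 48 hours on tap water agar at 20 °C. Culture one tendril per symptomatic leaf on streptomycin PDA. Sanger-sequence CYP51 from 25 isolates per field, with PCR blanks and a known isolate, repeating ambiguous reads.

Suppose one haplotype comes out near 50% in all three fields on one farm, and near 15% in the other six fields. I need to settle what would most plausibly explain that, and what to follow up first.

My first worry is that one location per field might sample a splash-spread clone, especially with three leaves per plant. To lift 15% to 50%, that clone would have to supply roughly ten of my 25 isolates. But Z. tritici crops are founded by many genetically distinct airborne ascospores, and clones usually stay within small patches. Across 60 plants I'd expect some duplicates, but hardly the same haplotype taking over three separate fields by accident. Sampling noise is also too small, since I'm comparing about 38 of 75 isolates with 22 of 150.

Could I have created the pattern in the lab? Streptomycin PDA imposes no azole selection, and each tendril is cultured separately. Carry-over within one farm's batch would have to affect about two dozen isolates, which is unlikely with clean blanks and ordinary culture handling.

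I also wonder whether ascospore dispersal would erase any farm effect. It does mix populations regionally, but nearby stubble can still contribute heavily to autumn infection. Sampling before this year's sprays therefore doesn't remove the legacy of earlier ones.

I'd read this as a real farm-level difference, most plausibly from local inoculum shaped by that farm's azole use, although one farm cannot establish the cause. I'd first compare records of azole products, doses and application numbers over recent seasons, including seed treatments and any early spray, along with cultivars and proximity to wheat stubble. Then I'd test whether the haplotype is less sensitive to the azoles used there. Microsatellite typing of the stored isolates would provide a useful check, and I'd expect the haplotype to occur in many genetic backgrounds.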